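To change shape, a ring peptide may need two neighbouring backbone angles to flip at once. A simulation that rarely manages this can settle into the same wrong shape on every repeat. The runs agree because they face the same barrier, which a different sampling method may cross.

Similarly, sizing long DNA repeats by PCR gives a trace with distinct bumps. Reinjecting the product tests only the instrument. A fresh reaction can move the bumps, possibly because few long molecules get copied. Both kinds of repetition reassure us while leaving the main source of error untouched.

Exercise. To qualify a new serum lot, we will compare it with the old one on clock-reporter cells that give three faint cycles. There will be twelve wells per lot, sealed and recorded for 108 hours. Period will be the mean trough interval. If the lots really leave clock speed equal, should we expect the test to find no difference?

Solution. Every well is timed by one rule, and repeating a rule preserves its bias. Trough timing corresponds to the single sampling method, and extra wells to reinjections. If the new serum merely reshapes the last cycle, delaying the third trough by two hours, the period gains an hour. An earlier trough does the reverse. A sound lot could therefore fail.

Weak rhythms can even show significant shortening by one estimator and significant lengthening by another, probably through such shape changes. Fresh reactions help with PCR, but here it is the analysis that must vary. Using hours 24 to 96 throughout, compare the lots separately by damped cosine fit, peaks, troughs, rising mean-crossings and falling mean-crossings. Report all five differences without averaging. Claim a direction if they agree, and call the lot's effect unresolved if significant results oppose each other.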